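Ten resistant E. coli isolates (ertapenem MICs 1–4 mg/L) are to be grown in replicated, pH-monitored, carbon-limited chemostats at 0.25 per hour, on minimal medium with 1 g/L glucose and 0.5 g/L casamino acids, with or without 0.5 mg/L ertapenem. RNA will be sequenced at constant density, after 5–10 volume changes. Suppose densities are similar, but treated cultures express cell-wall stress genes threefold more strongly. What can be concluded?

In a chemostat at steady state, the dilution rate fixes the growth rate, and the supply of limiting nutrient fixes the density. Both sets of cultures therefore grow at 0.25 per hour, a doubling time of about 2.8 hours, so slower growth cannot explain the difference in expression.

Could the drug have left carbon unused and released the cells from limitation? Biomass here is made from the carbon consumed, so leaving a substantial share would lower the density, unless the drug somehow improved the yield. The densities are similar, which indicates that both cultures use nearly all the available carbon. A slight rise in residual glucose might adjust sugar-scavenging genes, but it is a poor explanation for a threefold cell-wall stress response, which is just what an inhibitor of peptidoglycan cross-linking should provoke.

The conclusion is that ertapenem, supplied at one-eighth to one-half of the MIC, induces a sustained cell-wall stress response in these isolates at matched growth rate and density. Although resistant, the cells still sense and respond to the drug.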